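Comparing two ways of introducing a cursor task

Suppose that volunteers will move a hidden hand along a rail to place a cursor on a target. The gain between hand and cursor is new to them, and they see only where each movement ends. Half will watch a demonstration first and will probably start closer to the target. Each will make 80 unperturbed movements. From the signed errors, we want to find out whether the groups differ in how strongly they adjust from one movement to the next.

Measured adaptation is lower early than late, probably because people are still learning the mapping. Pooling all 80 movements can therefore make different starting errors look like different adaptation.

Choose a conservative cutoff in advance, and check that everyone's errors level off before it. On each person's remaining errors e, fit e[t+1] − e[t] = b0 + b1·e[t]. The adaptation rate is −b1. It is an index and does not prove correction, since independent noise alone gives a value near one. Compare the groups on these late rates.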